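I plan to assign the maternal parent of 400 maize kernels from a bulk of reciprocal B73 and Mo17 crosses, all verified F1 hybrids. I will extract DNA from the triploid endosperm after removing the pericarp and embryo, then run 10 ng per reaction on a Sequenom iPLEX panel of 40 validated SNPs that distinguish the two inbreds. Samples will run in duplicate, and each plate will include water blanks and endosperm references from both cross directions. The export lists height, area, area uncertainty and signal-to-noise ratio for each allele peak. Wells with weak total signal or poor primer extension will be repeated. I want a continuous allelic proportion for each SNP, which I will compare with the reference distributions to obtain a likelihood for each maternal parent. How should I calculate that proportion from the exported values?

Endosperm carries two maternal genomes and one paternal genome, so the true B73 fraction should be two thirds when B73 is the mother and one third when Mo17 is. I need a measure that follows the relative amounts of the two extension products and behaves consistently from well to well.

The products have different masses, and their peaks can have slightly different widths. Height would understate the broader peak, whereas area captures its whole signal. Signal-to-noise ratio brings in the local background, which has nothing to do with allele dosage, and area uncertainty describes how well the peak was fitted. Area is therefore the natural quantity, although I expect height would give nearly the same calls.

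Even equal amounts of the two alleles need not give equal areas, because terminator incorporation and ionization can favor one product. That would matter if I compared my values with the theoretical fractions or cut at one half. But I am comparing each SNP with its own references from both cross directions, which carry the same bias. They are also endosperm run on the same plates, so tissue and run effects should be largely shared. A separate skew correction would add little.

Maternal pericarp would push the proportion outward, and embryo would pull it toward one half, but I am removing both. Selfed kernels are excluded because all are verified hybrids. At 10 ng I have thousands of copies of each locus, so random sampling of template should be small beside a twofold dosage difference. Weak and poorly extended wells are already being repeated, which leaves little for uncertainty weighting to fix.

I will calculate the proportion as B73 peak area divided by the sum of the B73 and Mo17 peak areas, separately for each well, then average the duplicates for each SNP. The references get exactly the same calculation. With 40 validated SNPs, I am confident this simple fraction will separate the two cross directions, and I can go ahead as planned.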